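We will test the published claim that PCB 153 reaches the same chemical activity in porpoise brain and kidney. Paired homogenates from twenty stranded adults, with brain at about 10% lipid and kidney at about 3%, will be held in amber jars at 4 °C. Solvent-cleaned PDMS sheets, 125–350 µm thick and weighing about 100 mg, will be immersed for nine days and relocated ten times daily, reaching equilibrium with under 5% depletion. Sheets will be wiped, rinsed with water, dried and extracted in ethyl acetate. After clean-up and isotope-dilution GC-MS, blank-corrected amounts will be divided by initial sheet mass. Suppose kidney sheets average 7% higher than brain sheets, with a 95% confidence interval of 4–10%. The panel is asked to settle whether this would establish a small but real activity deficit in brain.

At equilibrium, concentration in the same polymer is proportional to chemical activity, so the different lipid contents of the tissues need no correction in themselves. Equilibrium and low depletion are stated, which disposes of slow uptake and exhaustion of the leaner kidney. Both tissues are at the same temperature, pairing handles differences in body burden, and isotope dilution covers analytical losses. The interval makes chance an unconvincing explanation, but says nothing about a bias shared by all twenty pairs.

What I still need is for the extracted PCB to have been dissolved in the polymer alone. PDMS immersed in tissue can absorb some lipid, and wiping and rinsing with water won't remove what is inside the sheet. Ethyl acetate would extract that lipid with its PCB. Clean-up then removes the lipid but keeps the PCB, and neither blanks nor division by initial sheet mass corrects for it.

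Could this be large enough? Taking a typical lipid-to-PDMS partition ratio of about 30, and assuming that retained lipid keeps that capacity, an extra 0.23 mg in a 100 mg sheet would add about 7%. That is a plausible amount, and too little to see.

The direction gives me pause, because brain is fattier and I might expect it to contaminate sheets more, which would make the deficit conservative. But uptake into silicone depends on the kind of lipid. Brain is dominated by polar membrane lipids and cholesterol, whereas kidney may contain more triglyceride, which enters silicone more readily than phospholipid does. Total lipid percentages therefore can't tell me which sheets would carry more. Agreement across sheet thicknesses wouldn't settle it either, since absorbed lipid would scale with polymer mass.

I would advise the panel that this result supports activities within roughly 10% of each other, but does not establish a real deficit in brain. I'm confident of that limit, although differential lipid uptake is only a risk. I would measure lipid in an aliquot of each sheet extract before clean-up, and accept a deficit in these samples only if it survives allowance for the PCB that lipid could carry.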